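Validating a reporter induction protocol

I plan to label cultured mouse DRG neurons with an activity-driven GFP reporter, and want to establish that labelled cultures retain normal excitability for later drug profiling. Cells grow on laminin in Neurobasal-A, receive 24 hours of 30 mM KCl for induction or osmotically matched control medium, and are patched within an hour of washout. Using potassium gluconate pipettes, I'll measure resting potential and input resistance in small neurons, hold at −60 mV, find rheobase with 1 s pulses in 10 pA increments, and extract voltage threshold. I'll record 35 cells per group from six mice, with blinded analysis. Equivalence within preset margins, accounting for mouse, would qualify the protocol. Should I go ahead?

A day in 30 mM KCl is a substantial stimulus, and sensory neurons can compensate for sustained depolarization by reducing their excitability. That alone is no objection, because detecting such a change is the purpose of this experiment. What I need to know is whether altered cells could still pass.

Osmolarity is matched, and residual potassium should clear within minutes of perfusion. The gluconate junction potential, roughly 15 mV, shifts absolute voltages but should cancel between groups recorded in identical solutions. Holding at −60 mV could conceal a resting potential shift, but you measure that separately. Recording within an hour leaves little time for recovery, making this a demanding test, although its result applies only to that window.

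The endpoints worry me more, because they all describe the cell at rest or at its first spike. A neuron with fewer available sodium channels, or more slow inactivation, may fire once at nearly normal current yet fail to sustain a train. In small DRG neurons, Nav1.8 supports much of the upstroke and repetitive firing, while other conductances strongly influence rheobase. All four measures could therefore fall within your margins while firing output is depressed. Comparing drug with vehicle later would not necessarily cancel this, since cells with less sodium current in reserve can look more sensitive to blockers.

I would go ahead with one change: continue the 1 s steps beyond rheobase, to roughly three or four times its value, and include spike count against injected current in the preset equivalence criteria. This adds little recording time, and a failure there should disqualify the protocol for use at that interval even if thresholds match. I am fairly confident that the current measures leave a real risk of false reassurance, though only moderately sure that firing will be suppressed in your cultures.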